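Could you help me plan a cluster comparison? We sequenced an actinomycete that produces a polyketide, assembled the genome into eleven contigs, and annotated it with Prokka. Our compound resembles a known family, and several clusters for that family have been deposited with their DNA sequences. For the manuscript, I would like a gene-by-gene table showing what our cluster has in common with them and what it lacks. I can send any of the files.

Please send the unannotated assembly FASTA, because the choice of input matters most here. Under default settings, Prokka removes any coding sequence that overlaps one of its RNA predictions. A questionable tRNA on either strand is enough to erase a conserved enzyme gene. Given that annotation, antiSMASH repeats the omission even with gene finding enabled, since it only calls genes on records that have none.

1. Have antiSMASH call the genes from your DNA:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir results assembly.fasta`

   Prodigal then works without Prokka's overlap filter, and KnownClusterBlast identifies characterised relatives.

2. Repeat this with the relatives' DNA, because deposited annotations can lack the same gene. Carry over their curated names and functions.

3. Assign corresponding genes using both protein similarity and position in the cluster. Only then add your Prokka locus tags, matching coordinates and strand. Mark any gene that just one method calls.

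4. Wherever a gene seems to be missing, search the assembly with a relative's protein using tblastn, and examine the DNA between the expected neighbours. Be wary of a gene-length interval holding nothing but a tRNA. Check Prokka's log for excluded coding sequences, or see whether rerunning with `--cdsrnaolap` restores the gene.

5. Judge any conflict on its evidence. A complete reading frame with close homologues at the same position favours the gene. Doubt the tRNA if it sits antisense inside that frame, has mismatched stems, and has more canonical counterparts elsewhere in your genome.

6. Label each entry present, present with an annotation conflict, disrupted, absent, or unresolved. The last applies when the sequence stops before the expected position.

This failure is known to happen, but its frequency is not established, so step 4 is how you learn whether it affects you. In the manuscript, avoid claiming that a restored frame proves an active enzyme or disproves the tRNA.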